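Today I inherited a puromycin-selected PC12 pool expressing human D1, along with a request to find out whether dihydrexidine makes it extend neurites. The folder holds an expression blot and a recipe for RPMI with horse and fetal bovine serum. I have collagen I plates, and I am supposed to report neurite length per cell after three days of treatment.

What will my vehicle wells be doing for those three days? PC12 cells release dopamine, and these now carry a receptor for it. I should expect substantial outgrowth without any drug, even after selection, and it could bury the dihydrexidine effect.

So I need D1 blocked while I expand the pool, then available but deprived of dopamine while I test it. I will passage and plate in 10 µM haloperidol. A day after plating I will rinse thoroughly, since leftover antagonist would make dihydrexidine look weaker. Rinsing alone would let the sprouting restart, so both vehicle and drug wells get 10 µM reserpine for the full 72 hours to deplete vesicular dopamine.

My answer will be length per cell with reserpine and dihydrexidine, minus length with reserpine and vehicle. I will also include 10 µM SKF81297 under reserpine, which should bring outgrowth back if the cells are healthy.

These doses come from one line, and self-stimulation is inferred from drug effects. I will check that reserpine and SCH-23390, separately at 10 µM, each lower my pool's background.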